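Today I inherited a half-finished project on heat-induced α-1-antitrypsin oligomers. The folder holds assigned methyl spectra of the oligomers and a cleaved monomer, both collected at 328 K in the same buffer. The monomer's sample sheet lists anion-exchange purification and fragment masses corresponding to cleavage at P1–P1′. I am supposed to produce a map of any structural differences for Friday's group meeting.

Can I trust this monomer as a baseline? I would worry if it had been cut at P5–P4, as happens with Glu-C, since losing four residues from the inserted strand creates apparent polymer differences low in sheet A. The recorded masses put the cut at P1–P1′, though, so the strand is complete and nothing needs remaking. I will go straight to calculating Δδ = √[ΔδH² + (ΔδC/4)²] for each methyl and colouring the structure. Close agreement will tell me that the subunits adopt the inserted conformation.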